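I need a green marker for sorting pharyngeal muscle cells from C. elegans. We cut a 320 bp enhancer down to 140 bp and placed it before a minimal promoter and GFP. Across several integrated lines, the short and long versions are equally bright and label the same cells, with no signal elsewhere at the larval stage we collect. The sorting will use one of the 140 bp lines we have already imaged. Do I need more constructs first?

No, you can proceed with the line you have. Trimming becomes misleading when an active core is taken as proof that its flanks can be rewritten within the full enhancer. A core can work alone yet fall silent between substituted flanks, and weaker or broader expression after trimming is a particular reason for caution.

You will sort from the very line you examined, so the core acquires no new neighbors, spacing or junctions. All you need is for it to work in that construct, which you have observed directly. It also retains the original brightness and specificity.

1. Choose a healthy line with consistent expression, and synchronize it to the stage you imaged.
2. Dissociate those animals alongside a nonfluorescent control.
3. Gate on live single cells, using the control to distinguish GFP from autofluorescence.
4. Check a sorted sample by microscopy and for enrichment of known pharyngeal muscle transcripts.

In your methods, describe the 140 bp fragment as sufficient for specific labeling with this promoter at this stage.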